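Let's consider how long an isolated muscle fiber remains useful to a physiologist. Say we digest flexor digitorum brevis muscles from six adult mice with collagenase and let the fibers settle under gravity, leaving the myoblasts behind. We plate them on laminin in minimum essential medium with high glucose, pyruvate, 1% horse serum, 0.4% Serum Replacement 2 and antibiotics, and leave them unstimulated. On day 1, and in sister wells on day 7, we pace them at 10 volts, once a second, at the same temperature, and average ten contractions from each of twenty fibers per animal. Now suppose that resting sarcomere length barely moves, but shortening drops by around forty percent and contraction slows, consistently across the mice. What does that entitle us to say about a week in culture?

We might pause over the horse serum, because serum can encourage adult fibers to dedifferentiate, sprouting at their ends and losing their striations. Could we have caused the decline simply by feeding them? That behaviour is mainly a feature of rich media, with roughly 10 to 20% serum. We have used 1%, a maintenance level, and have removed most of the myoblasts that serum would stimulate. Our fibers also retain measurable striations at their original spacing, which fits poorly with extensive dedifferentiation. So little serum is an unlikely explanation for so large a loss.

We can therefore take the result as it stands. Sister wells, paced identically at the same temperature, show the same decline across six animals, and stable resting sarcomere length means the contractions begin from comparable filament overlap. After a week in this unstimulated culture on laminin, fibers shorten about forty percent less and contract more slowly, even though their resting structure looks preserved. If we need contractions resembling those of freshly isolated fibers, we should record them early.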